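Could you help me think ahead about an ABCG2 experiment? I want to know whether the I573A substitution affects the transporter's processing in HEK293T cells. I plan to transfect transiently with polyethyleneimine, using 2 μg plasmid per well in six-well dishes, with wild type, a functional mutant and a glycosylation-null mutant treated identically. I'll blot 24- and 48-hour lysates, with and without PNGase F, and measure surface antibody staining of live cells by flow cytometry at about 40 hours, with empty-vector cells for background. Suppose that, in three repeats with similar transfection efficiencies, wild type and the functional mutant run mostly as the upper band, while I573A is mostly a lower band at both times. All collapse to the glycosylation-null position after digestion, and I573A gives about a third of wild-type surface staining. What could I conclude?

If this conclusion turned out wrong despite good controls, I would look first at the surface stain. If the antibody is 5D3, binding depends on conformation, so I573A could stain weakly while being present at the surface. That could shift the figure of one third appreciably. It could not produce the lower band on a denaturing blot, though, and that independent result points the same way.

Next I wonder whether transient overexpression has overwhelmed folding and export. To explain the difference, I573A would need to be made in much larger amounts than the comparators. With matched DNA, similar transfection efficiencies and the same pattern at both times, that seems unlikely, particularly as wild type and the functional mutant mature well.

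Then I ask what the lower band is. The common position after PNGase F argues against truncation and attributes the size difference to N-glycan. If the untreated lower band sits slightly above the glycosylation-null protein and shifts on digestion, it is probably core-glycosylated. PNGase F removes both immature and complex glycans, so I would need Endo H sensitivity to support retention before the medial Golgi.

I would conclude that I573A impairs ABCG2 processing in these cells, leaving mostly immature protein and reduced surface staining, most likely through inefficient folding and ER export. The defect appears partial, since some protein reaches the surface. I would report one third as relative antibody staining, and would not infer from it whether the molecules that arrive can transport normally.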